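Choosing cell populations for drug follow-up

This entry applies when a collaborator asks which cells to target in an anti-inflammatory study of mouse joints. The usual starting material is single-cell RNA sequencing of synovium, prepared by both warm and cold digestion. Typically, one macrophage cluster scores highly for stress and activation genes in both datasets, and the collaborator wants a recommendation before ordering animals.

1. Mark the cluster's origin as unresolved. Cold dampens transcription but can still elicit heat shock and cold-specific genes, so both protocols may generate apparent activation. Support comes from a single system, which makes local testing necessary.
2. Run replicate digests with 10 mM 4-thiouridine for about 30 minutes, shielded from light. This tags RNA made during handling.
3. Include unlabeled digests to establish background. Where feasible, label intact mice equally long and homogenize the tissue, because naturally fast turnover also produces heavy labeling.
4. Fix cells in 80% methanol, add 10 mM iodoacetamide overnight at room temperature, and quench with DTT. The tag then appears as T-to-C conversions in sequencing.
5. Compare each gene's conversions per sequenced T with both controls, because an excess specific to digestion indicates induction.
6. Discard molecules carrying at least two conversions, recluster with identical settings, and vary that cutoff to test stability. Regressing out a standard stress list could erase real inflammation.
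7. Withhold the recommendation if the cluster merges with other macrophages. Confirm surviving clusters in tissue sections, since some new RNA escapes labeling.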